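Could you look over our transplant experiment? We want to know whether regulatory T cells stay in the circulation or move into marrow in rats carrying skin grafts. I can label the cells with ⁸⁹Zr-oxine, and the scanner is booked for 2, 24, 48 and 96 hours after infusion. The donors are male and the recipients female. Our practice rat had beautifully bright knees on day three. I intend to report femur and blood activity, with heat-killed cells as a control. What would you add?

Add deferoxamine, starting before the infusion. Cells that die shed zirconium, which travels in blood and accumulates in bone, so those knees may hold few T cells. Your killed-cell control can reveal this, but it leaves the false signal in every experimental rat.

1. Use deferoxamine to carry released metal into the urine. The mouse dose is 50 mg/kg intramuscularly. It has not been optimized and the evidence in mice is limited, so pilot dose and tolerability in rats. Oral deferiprone and deferasirox clear zirconium less well.
2. Inject 30 minutes before the cells and three times daily until the 96-hour scan. This matters most, since release never stops and bone holds zirconium tightly. Alternate legs and amend your animal approval.
3. Give another group labeled cells without the drug. The gap estimates removable background. Expect early agreement, then climbing bone activity without treatment. Lungs should match, although treated spleens may read lower.
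4. Incubate labeled T cells in deferoxamine or buffer, with detergent-lysed cells showing release. Live cells should retain label equally in both. Test 30 minutes and longer exposures.
5. Give free ⁸⁹Zr with and without deferoxamine to measure what escapes clearance. Some bone signal will remain.
6. Run Y-chromosome qPCR on blood, and calculate percent injected dose per gram as 100 × donor cells per gram ÷ cells injected. Divide the area under the radioactivity curve by the area under the qPCR curve, aiming for about one. Curves can correlate closely while differing severalfold.
7. At necropsy, count marrow and emptied bone separately. Real homing should persist under treatment.

Remaining activity could include engulfed debris, so it does not prove viability. Reconsider this plan if the rats have impaired kidneys or if iron depletion could alter the T-cell response you are studying.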